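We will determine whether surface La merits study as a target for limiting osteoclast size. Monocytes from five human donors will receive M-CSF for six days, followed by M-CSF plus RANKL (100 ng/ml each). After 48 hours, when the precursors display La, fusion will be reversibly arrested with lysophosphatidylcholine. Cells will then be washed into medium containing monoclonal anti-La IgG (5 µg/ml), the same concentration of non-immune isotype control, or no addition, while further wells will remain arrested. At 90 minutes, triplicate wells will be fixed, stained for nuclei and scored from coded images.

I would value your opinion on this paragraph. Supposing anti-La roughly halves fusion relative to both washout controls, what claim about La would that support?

I start with what the timing isolates. The cells have already differentiated and gathered before they meet the antibody, and 90 minutes leaves little room for changes in differentiation or proliferation. Intact IgG should reach only surface La, while the arrested wells show how much fusion preceded release.

Could bound antibody obstruct fusion just by its bulk? The isotype control doesn't coat cells, so it can't answer that. But halving fusion through general crowding would require a fairly dense coat across the contact zones. A monoclonal at about 33 nM can decorate only the La present, and I see no reason to expect this peripheral protein to blanket a membrane already crowded with large glycoproteins. Obstruction because La sits at fusion sites is more plausible, but that would still make it a useful target.

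I also wonder about Fc receptors, which these cells carry. The matched isotype covers ordinary Fc binding, though not clustering by cell-bound antibody. That signal would have to halve fusion of already primed cells very quickly, which I consider less likely than interference with La.

I would therefore claim that surface La contributes to the fusion stage of human osteoclast formation in culture, is accessible to antibody inhibition, and merits study as a target. I wouldn't yet claim that it is essential, is itself the fusogen, or controls final size or resorption. The design stands, with Fab fragments and an antibody against another surface protein as sensible follow-ups. In the paragraph, I would define the fusion score and say that the arrested background is subtracted.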